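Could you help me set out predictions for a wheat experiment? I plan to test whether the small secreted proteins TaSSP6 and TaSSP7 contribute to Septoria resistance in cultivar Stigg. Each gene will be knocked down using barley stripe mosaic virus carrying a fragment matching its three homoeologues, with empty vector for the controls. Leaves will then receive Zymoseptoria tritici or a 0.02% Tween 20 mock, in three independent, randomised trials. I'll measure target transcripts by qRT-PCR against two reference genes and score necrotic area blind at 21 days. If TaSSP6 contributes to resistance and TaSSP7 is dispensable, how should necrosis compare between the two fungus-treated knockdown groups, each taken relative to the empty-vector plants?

Empty-vector plants share the rubbing, viral infection and fungal challenge with the knockdowns, but they lack an insert, so effects of the insert do not cancel. One such effect is silencing of unintended genes. To change the prediction, a fragment would need near-perfect matches of roughly 21 nucleotides or more to another transcript, would have to suppress it substantially, and that gene would have to affect Septoria disease. Nothing given suggests this combination, and it is unlikely for a fragment screened against the wheat genome. The most relevant case is the TaSSP7 fragment also silencing TaSSP6, which the planned qRT-PCR can reveal if both transcripts are measured in both groups. A second, non-overlapping fragment would strengthen the eventual attribution without changing the expected result.

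Inserts can also alter viral accumulation, and an empty vector may cause somewhat stronger symptoms. Viral damage would need to differ between constructs by about as much as the fungal effect to mislead. The virus mainly causes mosaic and chlorotic striping, and the Tween mocks for each construct will show any necrosis it contributes, so this is probably a small and visible error.

Fungus-treated TaSSP6 knockdowns should therefore show more necrosis at 21 days than fungus-treated empty-vector plants, while TaSSP7 knockdowns should resemble those controls. Expressed relative to empty vector, the ratio should be above one for TaSSP6 and near one for TaSSP7, with little necrosis in any mock group. Because Stigg is resistant and control necrosis may be low, differences in percentage points will be steadier than ratios. Silencing is partial and other resistance genes remain active, so the likely outcome is a partial loss of resistance. The unchanged TaSSP7 result will be informative only if its transcript has clearly fallen.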